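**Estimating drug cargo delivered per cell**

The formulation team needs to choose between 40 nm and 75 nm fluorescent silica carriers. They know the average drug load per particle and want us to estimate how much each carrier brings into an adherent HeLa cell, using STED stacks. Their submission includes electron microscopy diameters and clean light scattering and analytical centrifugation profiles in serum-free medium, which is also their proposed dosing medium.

The usual approach is to dose in the medium that passed sizing and multiply counts by drug load, but sizing misses agglomeration on the cells themselves. Without serum, silica can form micrometre-sized surface deposits that saturate the detector and resist watershed splitting. Weaker excitation merely hides individual carriers. There is then no valid count to multiply.

1. **Change the dosing medium to DMEM with 10% fetal bovine serum.** The whole estimate depends on this, because serum suppresses the large deposits, probably by coating the particles.

2. **Make fresh suspensions at 9 × 10¹⁰ particles/mL.** Matching numbers makes the carriers comparable. Use N = C/(ρπd³/6), where C is mass concentration, d is diameter, and ρ is about 1.8 g/cm³ for nonporous particles.

3. **Treat both groups identically.** Give 1 mL per well in 12-well plates for five hours at 37 °C under CO₂, then wash twice and fix. Differences in volume or time would alter delivery.

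4. **Approve each carrier from images of exposed cells.** Require distinct spots and no large surface clumps, lowering the dose if necessary. These conditions rest on limited lung cell work, and HeLa cells or drug-loaded surfaces may behave differently.

5. **Count internal objects.** Take whole-cell stacks at 30 nm per pixel and 130 nm per slice, then run deconvolution, Otsu thresholding, and watershed. Reject anything not wholly within the filled membrane outline, since its cargo has not entered.

6. **Convert to particles before calculating cargo.** An agglomerate of width w holds roughly w/d, 0.91(w/d)², or 0.74(w/d)³ particles as a chain, sheet, or sphere. Multiply each model's cell total by the drug load, assuming no leakage before entry.

7. **Give the team ranges for delivery with serum.** Blur inflates widths and bleaching hides dim carriers. If the preferred carrier depends on the packing model, say that the images cannot settle the choice.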